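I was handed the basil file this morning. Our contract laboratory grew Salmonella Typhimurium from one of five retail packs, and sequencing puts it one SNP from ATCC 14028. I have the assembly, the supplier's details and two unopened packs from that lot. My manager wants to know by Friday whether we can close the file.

I can't close it on that match. Descendants of this control strain occur on produce and can be indistinguishable from laboratory stocks, so the basil may really carry it. I'll ask whether anyone handling our sample used the strain, and when, and send the unopened packs elsewhere for culture. I'll also check the sources of related isolates and search the assembly. Engineered markers would indicate laboratory origin, newly acquired natural plasmids or prophages would favour time outside, and finding neither would settle nothing. Meanwhile, the positive stands with its source unresolved.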